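A hasty reader would conclude that cutting the protein HCF-1 helps the enzyme OGT add sugars to it, since mutations that prevent cutting reduce the sugars. But removing the cleavage site altogether leaves sugar addition almost normal. The mutated site probably detains the enzyme.

In fly wings, suddenly hauling a scaffold protein away from cell junctions sets a partner loose, although that partner mostly stays put in cells that never had the scaffold. Extraction possibly unsettles existing complexes. The mechanisms may differ, but in neither case does an incapacitated component mimic an absent one.

**Exercise**

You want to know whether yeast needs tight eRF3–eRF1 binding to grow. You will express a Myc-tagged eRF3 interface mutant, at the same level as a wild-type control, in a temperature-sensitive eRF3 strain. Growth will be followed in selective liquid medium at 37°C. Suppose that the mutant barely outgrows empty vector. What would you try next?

**Solution**

Notice that the host protein has been switched off, with nothing to show that it has disappeared. Such molecules can still engage their partners. Resident eRF3 corresponds to the mutated cleavage site, and eRF1 to the detained enzyme. A weak binder would be crowded out where wild type would not, so you could wrongly declare tight binding essential. Unlike the fly case, the suspected trouble is competition, so slowing the inactivation is no cure.

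The next experiment is to remove the resident protein. Competition is unproven and results vary among laboratories, so compare hosts directly. Put the chromosomal gene under a doxycycline-repressible promoter, and confirm depletion on a blot that resolves tagged from untagged eRF3. Test identical plasmids in both hosts at 37°C, adding a partly defective mutant that binds normally. That control should score alike in both, while an outcompeted mutant should recover. For a protein that self-associates, do this even after good growth, because mixed assemblies can apparently disguise a defect.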